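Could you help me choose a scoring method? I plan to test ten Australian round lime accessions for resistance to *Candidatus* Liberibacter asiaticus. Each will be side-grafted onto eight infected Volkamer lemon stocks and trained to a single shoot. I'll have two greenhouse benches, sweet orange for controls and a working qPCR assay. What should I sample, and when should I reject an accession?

Start from the fact that your assay detects a piece of the organism, in plants permanently joined to a supply of it. Pieces can persist where the whole no longer survives, so counting them exaggerates its presence. Hearing researchers meet this when cisplatin destroys a sensory cell but leaves its hair bundle standing, to be counted as a survivor.

Your stocks will probably send bacteria into the scion stems, where their DNA can register whether or not they thrive. That would push you towards rejecting good accessions.

Don't reject on stem Ct. Stems can be positive on plants with negative leaves and budwood that infects nothing. As it happens, neither sampling the tip nor demanding a strong signal cures this.

Confirm that each stock is infected, then test midribs and young flush repeatedly over two years, starting with Ct 34 or below as positive. Graft apical budwood onto healthy sweet orange early, and test the recipients at 12 and 24 months. Finish by cutting to 5 cm above the union and testing regrowth at 30 days. Treat the controls identically, and reject an accession when leaf infection is reproducible or transmission matches theirs.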